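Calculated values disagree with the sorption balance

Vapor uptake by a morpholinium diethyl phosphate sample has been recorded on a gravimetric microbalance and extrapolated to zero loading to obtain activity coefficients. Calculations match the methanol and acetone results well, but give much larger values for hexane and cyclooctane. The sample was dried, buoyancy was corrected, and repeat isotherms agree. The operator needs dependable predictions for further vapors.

Recalculate the measured vapors at all three COSMO-RS levels, including the cheapest, BP-SVP-AM1, and choose separately for each solute family.

**Likely cause.** These symptoms fit BP-TZVPD-FINE. In diethyl phosphate liquids it serves alcohols, ketones and ethers best, yet exaggerates alkane γ∞ about tenfold and cycloalkane γ∞ about fivefold. BP-SVP-AM1 is typically nearest for hydrocarbons, though below experiment, while standard BP-TZVP lies further below. Extra computing effort does not reliably buy accuracy.

**Remedy.**

1. Build the ion and solute files at the level belonging to each parametrization.
2. When the ions are entered separately, divide γ∞ by two, unless that conversion is automatic.
3. Compute the root mean square of ln(predicted/measured) by family, and keep the level that minimizes it. Avoid relying on percentage errors, which flatter low predictions because those can never miss by more than 100%.
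4. Use the balance values wherever you have them, and allow about a factor of two on predicted hydrocarbons.

**Limits.** Results from different laboratories are mixed, so let your own comparison decide. Repeat it whenever the anion or parametrization release changes.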